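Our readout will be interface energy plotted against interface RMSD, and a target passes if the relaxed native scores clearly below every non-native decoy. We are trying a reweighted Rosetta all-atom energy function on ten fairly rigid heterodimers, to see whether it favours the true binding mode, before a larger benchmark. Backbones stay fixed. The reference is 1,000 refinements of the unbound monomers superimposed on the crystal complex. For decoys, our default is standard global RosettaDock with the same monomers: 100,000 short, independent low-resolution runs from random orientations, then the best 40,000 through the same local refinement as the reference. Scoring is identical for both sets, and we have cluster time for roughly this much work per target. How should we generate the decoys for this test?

The test is meaningful only if a wrong binding mode that the function prefers has a fair chance of being found. Both sets use unbound monomers with fixed backbones, so the reference inherits no advantage from bound conformations, provided crystal side chains are not supplied during packing. Backbone mismatch could penalize the native, but fairly rigid partners limit that risk. Identical scoring and refinement also make individual energies comparable.

The search effort behind those energies is less comparable. The reference starts in the right place and gets 1,000 attempts to find its best packing, whereas each decoy gets one attempt from wherever a short, coarse search ended. All-atom energies are rugged, and a small shift or a few rotamers can separate a mediocre score from an excellent one. The native would therefore be represented by something near its minimum, and most competitors by an arbitrary point above theirs.

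Could the number of decoys compensate? Allowing roughly a hundred surface patches per partner and a dozen twists already gives about 100,000 arrangements. Low-resolution docking concentrates the runs somewhat, but many basins would probably be visited rarely or never, and its score cannot recognize the tight atomic fits most likely to fool your function. A clear gap could thus appear even if the function has deeper false minima. That is the very failure you want to detect, and repeating the same search a little longer is unlikely to expose it.

I would therefore replace the default with an exhaustive FFT rigid-body search of the unbound monomers, using a program such as ZDOCK, which is cheap beside the refinement. Cluster the results and take about 2,000 distinct non-native poses. Refine each ten times with your reweighted function, then give the best twenty distinct basins 1,000 refinements each, exactly as for the reference. This totals the same 40,000 refinements. Classify models by their final interface RMSD, so that any drifting into the native basin are not counted as decoys, and apply your pass criterion to this harder set.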